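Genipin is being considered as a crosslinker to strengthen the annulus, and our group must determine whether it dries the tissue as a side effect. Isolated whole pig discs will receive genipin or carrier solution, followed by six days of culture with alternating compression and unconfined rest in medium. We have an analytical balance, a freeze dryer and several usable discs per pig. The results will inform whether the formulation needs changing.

1. We will define drying as a fall below fresh water content. The outer annulus of cultured controls can gain water, which can make papain-treated bovine discs look dehydrated when they are near native levels. Comparing genipin only with carrier could likewise prompt us to reformulate over a loss that never occurred.

2. We will check for that gain in a pilot of fresh and carrier-cultured pig discs, because the evidence is sparse and labs do not all agree. The pilot will use our own medium and loading schedule and will determine animal numbers. We will specify beforehand how small a difference counts as negligible.

3. Every pig will contribute discs at random to three arms: day 0, carrier and genipin. The day 0 arm, processed on dissection day without culture, is what identifies the group that changed. All arms will share one rinse procedure, and both cultured arms will end at the same point in the loading cycle.

4. Separate pieces of outer annulus, inner annulus and nucleus, about 50 mg each, will be weighed without delay and freeze-dried until their mass is constant. Percent water is 100 × (wet − dry)/wet.

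5. We will estimate all three pairwise differences between arms in each region, with pig as a blocking factor and confidence intervals corrected for multiplicity.

6. Genipin below day 0 will count as drying. If carrier is above day 0 as well, both changes will be stated. If carrier is elevated and the genipin minus day 0 interval sits wholly inside the negligible range, we will conclude that genipin discs lacked culture-associated swelling. That would not establish a benefit, and a nonsignificant difference alone will not establish a match.

7. We will verify crosslinking separately and measure glycosaminoglycan in the dried pieces and medium, since normal hydration can conceal matrix loss. Our report will note that weighing cannot separate bound from free water.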